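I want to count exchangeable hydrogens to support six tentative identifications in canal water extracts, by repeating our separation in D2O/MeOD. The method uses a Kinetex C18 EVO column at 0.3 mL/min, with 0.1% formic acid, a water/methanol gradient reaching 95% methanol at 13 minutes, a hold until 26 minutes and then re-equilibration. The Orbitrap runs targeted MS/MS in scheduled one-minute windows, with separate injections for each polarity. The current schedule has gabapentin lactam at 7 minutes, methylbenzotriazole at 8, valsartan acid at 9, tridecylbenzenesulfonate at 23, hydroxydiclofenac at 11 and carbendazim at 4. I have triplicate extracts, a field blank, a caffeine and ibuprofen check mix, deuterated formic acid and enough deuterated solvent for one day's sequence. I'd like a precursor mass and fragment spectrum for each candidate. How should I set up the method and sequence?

Exchange will move my precursors, so the existing list won't work. Each labile hydrogen adds 1.0063, with one extra increment for a positive ion and one fewer for a negative ion. Gabapentin lactam and methylbenzotriazole should each exchange one, carbendazim and valsartan acid two, and hydroxydiclofenac three. Tridecylbenzenesulfonate loses its only labile hydrogen on ionization, so its mass should stay put.

Back-exchange from residual water or source humidity could lower the counts, but deuterated acid limits it and caffeine will show whether the deuteron adduct dominates. The little protic solvent I inject should pass through well ahead of the analytes.

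Retention worries me more. D2O is more viscous and alters acid-base equilibria and partitioning. The five gradient peaks will probably move only modestly, but the sulfonate elutes ten minutes into the isocratic hold, where a small change in retention can become minutes. It could miss its window, or even stay on the column into re-equilibration and emerge in the next injection. I might then mistake its absence for a wrong identification. Caffeine and ibuprofen elute too early to warn me, and I have no solvent for a second day.

I'll target m/z 156.135 for gabapentin lactam, 136.084 for methylbenzotriazole, 195.096 for carbendazim, 270.106 for valsartan acid and 316.044 for hydroxydiclofenac in positive mode, and 339.200 for the sulfonate in negative mode. I'll drop the scheduling, since so few targets can cycle throughout the run alongside a full scan that catches unexpected counts. After equilibration I'll run the check mix in both polarities, then one extract in negative mode with the hold extended to 35 minutes, and set the final hold to end three minutes after the sulfonate clears. The field blank and triplicates will follow in each polarity, with the check mix last.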